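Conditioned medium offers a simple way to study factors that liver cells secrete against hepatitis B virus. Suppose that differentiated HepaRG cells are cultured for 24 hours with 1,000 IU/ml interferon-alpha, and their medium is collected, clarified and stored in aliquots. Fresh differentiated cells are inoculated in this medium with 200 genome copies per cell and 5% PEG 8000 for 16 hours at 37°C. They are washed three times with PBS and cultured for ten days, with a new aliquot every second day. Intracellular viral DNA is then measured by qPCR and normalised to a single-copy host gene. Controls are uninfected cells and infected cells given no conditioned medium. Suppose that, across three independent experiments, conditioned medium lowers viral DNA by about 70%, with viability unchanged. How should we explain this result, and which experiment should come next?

It is tempting to credit factors secreted by the treated cells, but consider what else is in the medium. Interferon-alpha was added at 1,000 IU/ml and never removed. Clarification leaves soluble proteins behind, and a day of uptake and decay is unlikely to eliminate it. Even if only a tenth survived, 100 IU/ml would induce interferon-stimulated genes in HepaRG cells.

The recipient cells therefore meet active interferon during inoculation and receive a new dose every second day for ten days. Such treatment suppresses hepatitis B replication and could plausibly account for the entire 70% fall without affecting viability. Neither control contains interferon, so neither separates this from an effect of secreted factors, and all three repeats share the same carryover.

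The two explanations make different predictions when interferon is disabled. Add a neutralising anti-interferon-alpha antibody to the medium after collection, and compare it with an isotype control. In parallel, test interferon-containing medium incubated for 24 hours without cells, with and without the antibody, and medium conditioned by untreated cells. Confirm neutralisation by the loss of MX1 induction in recipients. Inhibition that survives neutralisation and exceeds that of untreated-cell medium would support induced secreted factors, whereas its disappearance would point to carryover.

For now, the result shows only that the medium is antiviral, and leftover interferon is the simplest explanation. The next experiment should repeat the transfer with that interferon neutralised.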